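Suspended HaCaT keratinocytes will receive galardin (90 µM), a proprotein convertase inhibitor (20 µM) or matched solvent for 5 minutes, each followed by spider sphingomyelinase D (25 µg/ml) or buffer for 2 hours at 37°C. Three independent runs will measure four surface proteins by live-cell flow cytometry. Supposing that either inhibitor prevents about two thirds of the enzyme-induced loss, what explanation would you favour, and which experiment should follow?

I am measuring antibody binding on surviving cells, so a lost protein could have been shed, internalised or carried away on vesicles. Galardin inhibits metalloproteases, which makes cleavage the likeliest route for the protected two thirds. The remainder could reflect other routes or incomplete inhibition.

Could solvent explain the protection? It is equally present in the matched control, and the buffer arms reveal any inhibitor effect on baseline staining, so I can dismiss that.

I also wonder about timing. Convertases remove ADAM prodomains, but five minutes of inhibition will not eliminate already mature enzyme. The inhibitor remains for two hours, however, which is enough to affect newly processed protease. That makes a shared pathway plausible, although equal protection does not prove it or show that convertase activity rises.

I favour sphingomyelinase D triggering shedding by the cells' own metalloproteases, probably ADAM17 or ADAM10, supported by convertase processing. Next I would test the inhibitors singly and together in control, ADAM10-depleted and ADAM17-depleted cells, measuring surface loss alongside ectodomains in vesicle-cleared supernatant and blotting for precursor and mature ADAMs. A shared pathway predicts less ectodomain release with either inhibitor, little added protection from combining them, and loss of most release when the responsible ADAM is removed.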